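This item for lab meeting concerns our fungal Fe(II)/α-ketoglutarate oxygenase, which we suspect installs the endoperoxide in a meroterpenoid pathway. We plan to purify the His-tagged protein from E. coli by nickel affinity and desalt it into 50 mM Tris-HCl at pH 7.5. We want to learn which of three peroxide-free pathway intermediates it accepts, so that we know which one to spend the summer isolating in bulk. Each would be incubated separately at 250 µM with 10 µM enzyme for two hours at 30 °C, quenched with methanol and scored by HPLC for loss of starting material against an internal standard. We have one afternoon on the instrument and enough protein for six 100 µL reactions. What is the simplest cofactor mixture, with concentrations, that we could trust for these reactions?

The minimal mixture for this enzyme family is Fe(II) and α-ketoglutarate in aerated buffer. Iron must be added because nickel purification and desalting may leave the site poorly occupied, and α-ketoglutarate must be in excess because it is consumed. The question is whether that suffices here.

Complete conversion requires 250 µM divided by 10 µM, or 25 turnovers. An ordinary hydroxylation returns the iron to Fe(II), but endoperoxide formation captures a second O2 and leaves a radical that must be quenched. That step may need an external reductant, and uncoupled cycles can also strand the iron as Fe(III). A single turnover would consume only 10/250, or 4%, of the substrate, so a true substrate could look negative. Ascorbate therefore cannot safely be omitted.

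Ascorbate and iron could damage a peroxide product, but the readout is loss of starting material, so that would not hide acceptance. They could also degrade an intermediate without enzyme, which matters more and gives the three spare reactions their purpose.

Oxygen demand could reach 2 × 250 = 500 µM, above air saturation, but a 100 µL reaction shaken in a 1.5 mL tube has ample headspace. Tris at pH 7.5 is compatible, and nothing stated calls for further additives.

The recommended mixture is 100 µM ferrous ammonium sulfate, 2.5 mM α-ketoglutarate and 4 mM sodium ascorbate in the Tris buffer. Prepare the iron and ascorbate fresh, and pair each intermediate with an otherwise identical reaction containing heat-inactivated enzyme, making six in all.

An accepted intermediate should show clear depletion relative to its control. Confidence in the mixture is high, although a strict need for ascorbate is only a possibility, and depletion will establish acceptance without proving that the product is the endoperoxide.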